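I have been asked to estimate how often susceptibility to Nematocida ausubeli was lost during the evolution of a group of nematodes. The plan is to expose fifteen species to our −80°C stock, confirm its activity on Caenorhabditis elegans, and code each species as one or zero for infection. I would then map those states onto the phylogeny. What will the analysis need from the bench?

Above all, I need believable zeros, because one false zero could invent an evolutionary loss. C. elegans cannot vouch for them. After a month at −80°C, these spores can infect essentially all of that species and yet miss Oscheius tipulae, a poor host that fresh spores do infect.

Fresh material is my best bet. I will request one preparation from live cultures, counted and plated within two hours, at equal doses on duplicate plates of two strains per species. O. tipulae must run beside C. elegans and spore-free plates. If either host control fails, we will review strain, dose and extraction before I code any zeros.

We will look for meronts and spores at 72 hours at 23°C, revisiting negatives at 120 hours. I want counts and storage history too, since zero among n independent animals only limits the infected fraction to about 3/n, at 95% confidence, for that inoculum.

I will accept positives from frozen stock, but code its negatives as missing until they have been repeated with fresh spores.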